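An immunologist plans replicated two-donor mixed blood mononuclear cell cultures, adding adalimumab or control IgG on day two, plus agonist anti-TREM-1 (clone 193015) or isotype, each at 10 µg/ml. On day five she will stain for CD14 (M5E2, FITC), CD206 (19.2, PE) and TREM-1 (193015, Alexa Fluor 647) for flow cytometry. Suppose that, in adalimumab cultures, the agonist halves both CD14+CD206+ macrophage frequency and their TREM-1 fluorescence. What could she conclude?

A monoclonal antibody can stain a receptor only if its epitope is free. Here the agonist and stain are the same clone, 193015, so they compete for one site. The agonist is present for three days at 10 µg/ml, roughly 70 nM, which is likely to occupy much of the receptor, and bivalently bound antibody can persist through washing. The isotype causes no such blocking. Masking alone could therefore halve the signal, and she cannot distinguish it from internalisation, shedding or reduced synthesis.

She therefore cannot conclude that TREM-1 expression fell. To measure that, she needs a staining clone verified not to compete with 193015. Adding agonist to control cells on ice shortly before washing and staining would show how much signal masking alone removes.

CD14 and CD206 are detected independently of that epitope, so the frequency result stands. She can conclude that the agonist halves the proportion of CD14+CD206+ macrophages in adalimumab cultures. If adalimumab raises that proportion over control IgG, this supports TREM-1 engagement opposing the drug's induction of these cells.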